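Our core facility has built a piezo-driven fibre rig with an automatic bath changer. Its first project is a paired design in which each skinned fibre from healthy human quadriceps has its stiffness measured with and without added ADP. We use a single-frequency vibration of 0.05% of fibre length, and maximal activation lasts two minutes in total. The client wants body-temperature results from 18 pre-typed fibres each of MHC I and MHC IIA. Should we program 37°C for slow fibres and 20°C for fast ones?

Program 37°C for both. Using two temperatures would confound fibre type with temperature, and the ADP response at 20°C need not match that in the body.

Presumably the cooler setting is meant to protect MHC IIA fibres. Their fragility seems to depend largely on how they are held and moved. Properly prepared fibres of either type can withstand roughly three minutes of warm activation with tiny length changes, and your design stays within those limits.

Before loading, fix each end with glutaraldehyde and fasten fresh clips on the fixed tissue. Have the changer run one maximal activation at 15°C and relax the fibre. Reset sarcomere length to 2.65 µm, warm over 1–2 minutes, zero the force and pre-activate. Keep all these precautions together.

Plan for about 5% exclusions, or 12% cautiously. Dividing 18 by 0.95 or 0.88 gives 19–21 fibres per type.

Support comes from one laboratory using creatine phosphate and creatine kinase, which your ADP bath may have to omit. Check early tension losses by type and bath, rejecting fibres that drop over 10% within a bath.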